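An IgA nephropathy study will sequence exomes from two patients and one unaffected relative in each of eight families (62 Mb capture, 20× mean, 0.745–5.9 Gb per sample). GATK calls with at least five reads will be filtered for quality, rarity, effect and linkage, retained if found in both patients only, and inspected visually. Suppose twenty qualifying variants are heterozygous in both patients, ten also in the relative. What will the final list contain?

With perfect genotyping, the ten variants shared with the relative would be removed and ten would remain. The filter, however, needs positive evidence in the patients but only the absence of a call in the relative. A carrier relative with fewer than five reads at a site, or too few alternate reads, looks like a noncarrier.

The range of yields makes this a substantial risk. Over 62 Mb, 0.745 Gb gives 12× at most, and roughly 5–7× after off-target reads and duplicates. At 6×, even uniform random coverage leaves nearly 30% of sites below five reads, and uneven capture and allele sampling add further misses. Sites called in both patients tend to capture well, so a deeply sequenced relative might miss only a few percent, but a shallow one could miss roughly a third to a half. Visual inspection helps only if the relative's alignments are examined and thin coverage is treated as unknown, since the patients' calls will look entirely sound. Shallow patient samples can likewise lose true candidates.

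Assuming all twenty are called in both patients, the list will probably contain the ten patient-only variants plus shared variants missed in the relative. A rough expectation is one or two extras across mixed-depth families, three to five if the relevant relative is among the shallowest, and often none if deeply sequenced. Retention should require a confident homozygous-reference genotype in the relative, with about 15–20 reads, and unresolved sites should be checked by Sanger sequencing.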